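Fungal threads can soak indefinitely in a signal-boosting reagent without their walls giving any stronger magnetic resonance signal. Grinding them in the solution works, probably because it brings the reagent close to the tightly packed wall polymers.

Hepatitis E virus wrapped in membrane likewise escapes antibodies that recognise its shell, and a positive serum appears negative until the wrapping is removed. Plenty of reagent in the tube doesn't guarantee any at the target.

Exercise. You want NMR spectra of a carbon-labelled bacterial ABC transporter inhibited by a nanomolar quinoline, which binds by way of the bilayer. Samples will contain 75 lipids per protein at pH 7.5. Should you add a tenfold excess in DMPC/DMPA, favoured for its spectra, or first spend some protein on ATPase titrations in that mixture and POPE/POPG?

Solution. Lipid lies between drug and pocket, as the wrapping lies between antibody and shell. If it impedes the drug, you will record mostly uninhibited protein and conclude that binding changes little. You can't remove this barrier, because the protein needs it, but you can exchange it.

Titrate first. DMPC/DMPA can demand about a 300-fold excess where native-like POPE/POPG needs tenfold, possibly because the compound penetrates it poorly. Compare DMPC/DMPA (9:1) with POPE/POPG (4:1) from equimolar to at least 300-fold, each against its solvent control. Prefer switching lipids to using the top dose, which could make the membrane 80 mol% drug. Then check basal activity and record a new drug-free spectrum in the chosen lipids.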